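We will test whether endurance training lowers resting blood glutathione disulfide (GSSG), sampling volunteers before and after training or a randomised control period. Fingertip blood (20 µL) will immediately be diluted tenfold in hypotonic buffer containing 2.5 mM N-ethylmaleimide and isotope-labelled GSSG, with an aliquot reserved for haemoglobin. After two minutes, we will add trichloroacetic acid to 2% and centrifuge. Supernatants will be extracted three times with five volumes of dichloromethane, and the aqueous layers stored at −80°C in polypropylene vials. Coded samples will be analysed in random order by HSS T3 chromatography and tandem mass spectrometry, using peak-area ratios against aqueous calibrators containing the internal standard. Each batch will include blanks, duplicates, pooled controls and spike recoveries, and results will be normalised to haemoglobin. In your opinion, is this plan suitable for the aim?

Because blood contains hundreds of times more reduced glutathione than GSSG, oxidising even a small fraction could overwhelm the true signal. I therefore begin with whether N-ethylmaleimide traps it in time. After tenfold dilution, I roughly estimate 0.1 mM glutathione and 0.5 mM accessible protein thiols, against more than 2 mM reagent. That is a comfortable excess. Hypotonic lysis exposes the thiols immediately, and near neutral pH alkylation takes seconds, so two minutes should suffice before acid disrupts the haemoglobin and promotes oxidation.

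Could existing GSSG disappear instead? Glutathione reductase could reduce it, or it could exchange with protein thiols, but N-ethylmaleimide suppresses both routes. The labelled standard is present from lysis, so it should share any remaining losses. Glutathione already bound to proteins leaves with the pellet, which is appropriate when the target is free GSSG.

Trichloroacetic acid at 2% is modest but should precipitate most protein in blood this dilute. Any GSSG trapped in the pellet should be accompanied by proportional amounts of standard. Dichloromethane removes excess N-ethylmaleimide and some acid, while the very polar GSSG stays in the water. Removing the reagent might seem to invite fresh oxidation, but the glutathione is already alkylated, and that adduct should be stable in an acidic extract at −80°C. Changes in aqueous volume do not alter the isotope ratio.

At the instrument, residual acid could suppress ionisation or shift retention. The coeluting standard should compensate, making aqueous calibrators reasonable, and spike recoveries will check this. I roughly expect extract concentrations of tenths of a micromolar, within reach of tandem mass spectrometry. Finally, training can expand plasma volume and fingertip sampling can add tissue fluid, but most blood glutathione resides in red cells, so normalising to haemoglobin from the same lysate largely handles both.

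I consider the plan suitable and would go ahead as written. I am fairly confident that the risk of handling artefacts creating or hiding a training effect is low.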